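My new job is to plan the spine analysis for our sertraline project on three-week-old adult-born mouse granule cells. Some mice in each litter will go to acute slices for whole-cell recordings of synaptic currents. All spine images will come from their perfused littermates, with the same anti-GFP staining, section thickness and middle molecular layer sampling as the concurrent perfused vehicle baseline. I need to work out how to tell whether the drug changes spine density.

The mention of patching makes me pause. When cells of this age are patched, dye-filled and fixed in slices, their spine density is not much above half the perfused figure, and a glowing fill can still come up short. If I were counting those cells, I would want filled vehicle controls, plus a matched check before using any perfused baseline.

But our slices supply only currents. Every dendrite I count will come from a perfused mouse, processed just like the baseline. No difference in preparation enters the comparison, and rescaling either group would only introduce an error.

So I can do the usual thing. I will code the images, count blind to treatment, divide spines by dendritic length and average the cells from each mouse. Then I will compare sertraline with vehicle, treating mice as the replicates and allowing for litter. I will report the difference and ratio with confidence intervals, and describe the densities as perfusion-fixed. I am using the vehicle baseline unchanged.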